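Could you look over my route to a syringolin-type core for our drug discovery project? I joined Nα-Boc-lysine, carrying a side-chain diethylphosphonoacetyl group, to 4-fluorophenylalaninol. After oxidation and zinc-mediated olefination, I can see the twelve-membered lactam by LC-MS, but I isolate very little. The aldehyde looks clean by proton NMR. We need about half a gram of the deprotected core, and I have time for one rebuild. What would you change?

Rebuild with a 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen, added before the phosphonoacetyl group. Your present chain, with two secondary amides, probably seldom folds for closure. Putting Dmb on the fluorophenylalaninol would let you reuse your lysine fragment, but bulk so near the aldehyde can shut the reaction down. Switch to Cbz too, as Boc closes less readily.

Warm Nα-Cbz-lysine overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN. Collect the solid and acylate it with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Attach your amino alcohol with PyAOP/DIPEA, then oxidize with Dess–Martin periodinane (1.2 equivalents, 90 minutes).

Feed the washed aldehyde over two hours into THF containing Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4), finishing around 5 mM. Leave it overnight, isolate the lactam, and deprotect in 9:1 TFA/thioanisole at 50 °C for four hours.

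The evidence covers few substrates, so advance a small portion first and look for aldehyde consumption and the monomer's mass.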